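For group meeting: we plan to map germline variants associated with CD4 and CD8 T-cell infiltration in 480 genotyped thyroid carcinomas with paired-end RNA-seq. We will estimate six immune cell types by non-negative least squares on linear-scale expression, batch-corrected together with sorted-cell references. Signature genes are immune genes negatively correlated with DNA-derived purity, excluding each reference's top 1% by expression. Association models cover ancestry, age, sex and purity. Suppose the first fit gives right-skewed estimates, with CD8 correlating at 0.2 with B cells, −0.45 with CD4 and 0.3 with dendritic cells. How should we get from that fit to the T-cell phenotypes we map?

We could simply rank-normalise these estimates and start mapping, so let's ask what that would leave unresolved. Right skew is expected when many thyroid tumours have few lymphocytes and some have thyroiditis, and a transformation handles it. Selecting genes against purity builds in a shared infiltration signal, but purity is in our models, and CD8's modest positive correlations with B cells and dendritic cells fit that picture.

The −0.45 with CD4 fits it badly. We have imposed no sum-to-one constraint, and infiltrated tumours should generally contain more of both subsets. Their reference profiles are very similar, however, so least squares can determine their total well while dividing it almost arbitrarily. Whatever it gives to one, it takes from the other. Real biological opposition is possible, but this pattern makes unstable allocation the likelier explanation.

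Our preprocessing could be contributing. Dropping each reference's top 1% limits domination by abundant transcripts, yet may also discard discriminating genes such as CD8A. On a linear scale, a few remaining high expressers can still decide the split. Joint batch correction could shift the references too, although the correlation alone cannot tell us which step is responsible. Neither covariates nor rank normalisation will repair this, and a variant regulating one influential gene could appear to raise CD8 while lowering CD4.

We should therefore refit before defining separate phenotypes. We will resample signature genes to see whether CD4 and CD8 trade places within individual tumours while their sum holds steady, then downweight the genes driving that instability and retain discriminating markers. We will accept the split only if it becomes stable and CD8 tracks CD8A and CD8B sensibly, without tuning towards a preferred correlation or looking at genotypes.

If it passes, we rank-normalise and map both subsets; otherwise, we map their sum as total T-cell infiltration. We are fairly sure the first fit contains a substantial allocation artefact, and less sure that these references can separate the two at all.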